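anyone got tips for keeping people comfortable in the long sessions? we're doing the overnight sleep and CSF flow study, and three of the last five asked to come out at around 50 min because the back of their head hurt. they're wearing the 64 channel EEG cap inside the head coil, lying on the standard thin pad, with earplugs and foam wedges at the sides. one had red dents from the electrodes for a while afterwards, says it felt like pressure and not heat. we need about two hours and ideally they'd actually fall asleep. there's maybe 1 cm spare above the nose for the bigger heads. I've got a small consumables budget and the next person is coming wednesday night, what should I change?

Take the weight off the back electrodes, since those dents point to pressure. Replace the thin pad with 2 to 3 cm of memory foam, with holes or channels for the occipital electrodes, and add a small neck roll. Check nose clearance with your biggest head, and use thinner foam if needed.

Keep cables out from under the skull, go up a cap size if it's borderline, and loosen the wedges slightly. A knee bolster and blanket help with sleep. If it still hurts, try filling the gaps between electrodes with thin foam rings.

Before Wednesday, have a colleague lie in the full setup for 90 minutes, and get your MR safety lead to okay the padding and cable route. Stop for any warmth or burning.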